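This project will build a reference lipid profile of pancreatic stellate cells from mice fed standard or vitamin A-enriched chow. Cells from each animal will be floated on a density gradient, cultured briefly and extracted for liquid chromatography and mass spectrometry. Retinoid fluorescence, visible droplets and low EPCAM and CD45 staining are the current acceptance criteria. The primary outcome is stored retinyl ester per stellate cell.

The denominator needs verification first. Mesothelial cells can meet these criteria and may form around a third of the harvest, although supporting evidence is sparse. At extraction, an aliquot from each animal will therefore be stained for GPM6A (mesothelium) and SCA1 (fibroblasts), with both expressed per total nuclei. We will also assay Msln, Upk1b and Dpt transcripts. If mesothelium is appreciable, both diet groups will undergo sorting for SCA1-positive, retinoid-positive, F4/80-negative cells. Extraction will proceed once restaining confirms enrichment and Msln and Upk1b have dropped sharply with Dpt preserved.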